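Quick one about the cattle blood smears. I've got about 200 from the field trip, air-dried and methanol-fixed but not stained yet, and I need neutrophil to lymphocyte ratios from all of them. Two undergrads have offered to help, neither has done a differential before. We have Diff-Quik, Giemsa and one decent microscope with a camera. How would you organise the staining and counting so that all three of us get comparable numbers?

I would stain everything yourself with Giemsa, train the students on a shared set, and only divide up the slides once your counts agree. Giemsa suits large batches, though Diff-Quik is fine if it looks better on your trial slides. Use one stain throughout.

1. Stain soon, because stored smears gradually stain bluer. Try a few spares in 10% Giemsa in pH 6.8 to 7.2 buffer for 20 to 30 minutes, then rinse in buffer and air-dry. Keep the best timing and make fresh working stain for each batch.
2. Code the slides to hide animal and group, and mix groups across staining batches.
3. Photograph your own cells for a reference sheet and spend a couple of hours identifying them together. The main trap in cattle is mistaking large lymphocytes for monocytes. Eosinophils have many round red granules, while neutrophil cytoplasm is pale.
4. Write down the rules. Count 200 leukocytes under the 100× oil objective, following the same battlement track through the monolayer. Record all five types, include bands with neutrophils, and tally smudged cells separately.
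5. Have everyone count the same ten slides independently. Aim for neutrophil and lymphocyte percentages within about ten points of each other, since sampling alone causes nearly that much scatter. If someone is consistently high or low, review cells together and repeat.
6. Allocate slides randomly within each group, so that no counter is tied to one herd or treatment. Have all three of you count a further 20 slides, spread through the work, to catch drift.
7. Keep the raw counts and analyse the log ratio with counter as a factor.

Allow 10 to 15 minutes per slide, or roughly 50 to 60 microscope hours including repeats, in shifts of two hours at most. If that is too much, 100 cells per slide will do for large group differences. Have the students photograph any doubtful cell for you to settle, and store the slides for recounts.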